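It is easy to read a pale fungus as proof that a nearby bacterium must touch it to induce pigment. In fact the signal crosses agar, but densely grown fungus barely responds, possibly because each cell gets too small a share. Sparse growth colours clearly.

A protein's binding to labelled DNA can also seem to vanish when much random DNA is added. The protein may still be highly selective, with the weak rival possibly winning through abundance. In both examples, the apparent response seems to depend on how many takers share a supply.

Exercise.

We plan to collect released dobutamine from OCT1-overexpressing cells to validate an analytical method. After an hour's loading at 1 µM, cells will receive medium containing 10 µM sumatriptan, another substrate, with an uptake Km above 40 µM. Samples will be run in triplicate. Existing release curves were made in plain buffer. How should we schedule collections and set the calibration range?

Solution. The limited supply is OCT1, corresponding to the inducer or the binding protein. Sumatriptan resembles the random DNA, because it looks feeble but may become abundant where it counts, inside the cell. That explanation is unproven. If export loses capacity, a schedule borrowed from the buffer curves will yield less dobutamine than expected, and the shortfall could be blamed on poor analytical recovery.

Do not shift the schedule earlier on the assumption of exchange. Here the second substrate inhibits efflux, and cells hold about twice as much dobutamine by two minutes. Neither occupancy below 20% nor a negative uptake-inhibition test implies a small effect. First run a pilot with and without sumatriptan, washing twice and sampling cells and medium at zero, 30 seconds, and 2, 5 and 10 minutes. Doubled retention need not mean halved release, so set both collection times and calibration range from the amounts measured in the medium.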